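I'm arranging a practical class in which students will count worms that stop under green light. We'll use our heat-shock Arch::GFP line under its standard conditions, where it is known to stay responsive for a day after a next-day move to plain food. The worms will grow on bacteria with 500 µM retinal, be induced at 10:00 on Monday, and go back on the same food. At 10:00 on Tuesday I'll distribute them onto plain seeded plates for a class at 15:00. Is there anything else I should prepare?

Your schedule is fine, and the class plates can stay plain.

The change of food causes trouble when it comes close to induction. Worms taken off retinal at heat shock, or 3 hours later, show no light-induced paralysis, however well they were fed while growing up. Had you planned to hand out the plates at Monday lunchtime, I would have asked you to change that.

Your worms, however, stay on retinal for a full 24 hours after induction. This line keeps responding for a day after withdrawal at that point, and your students will test it only 5 hours after the move. You are also using its usual conditions, so there is no call for a pilot comparing feeding schedules.

Run it this way.

1. Grow the worms on the 500 µM retinal bacteria, with the plates shielded from light. Keep some siblings without retinal if you want the usual negative control for the demonstration.
2. Give the standard heat shock at 10:00 on Monday and return the main batch straight to retinal plates.
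3. Leave them there overnight. The response takes about 12 hours to develop fully, so it will be in place before you handle them again.
4. At 10:00 on Tuesday, move about 15 worms to each plain plate, and cover the plates until the class.
5. At 15:00, have each pair confirm that their worms are moving, turn on the green light, and record the number that stop out of the number tested. Pool the counts across the room. Most of the retinal-fed worms should stop.

Keep the session on Tuesday, as the response fades over the second and third days after induction even with continued feeding. Pour ordinary plates for the students and go ahead with the timetable you have, without any extra retinal.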